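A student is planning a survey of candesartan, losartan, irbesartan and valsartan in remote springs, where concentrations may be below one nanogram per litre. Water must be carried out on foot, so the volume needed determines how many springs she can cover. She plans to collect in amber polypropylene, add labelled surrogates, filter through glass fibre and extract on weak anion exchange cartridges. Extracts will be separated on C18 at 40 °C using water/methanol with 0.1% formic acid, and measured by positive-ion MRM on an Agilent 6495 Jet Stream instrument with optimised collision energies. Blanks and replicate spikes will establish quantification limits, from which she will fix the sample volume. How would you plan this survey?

The extraction suits these compounds. All four carry an acidic tetrazole, and valsartan and candesartan also have a carboxyl group, so a mixed-mode weak anion exchanger should retain them from spring water. Their negative charge makes serious losses to glass fibre or polypropylene unlikely, and surrogates added before filtration will track subsequent losses. Valsartan can give broad peaks through slow amide rotation, but the warm column helps. Contamination and carryover should appear in her blanks.

The load looks feasible. As a rough estimate, concentrating 250 mL to 0.5 mL and injecting 10 µL puts 0.5 pg on the column from water containing 0.1 ng/L. That is plausible for this instrument, although it could be near the limit for the weakest responder, which will set the volume for all four.

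That leaves ionisation. Positive mode is reasonable because all four can be protonated, but optimising collision energies only improves the fragmentation of ions already formed. Formic acid is a default additive and does not necessarily give the best yield, particularly where sodium adducts take signal from the protonated molecule. Dilute ammonium fluoride can improve response even in positive mode, although the benefit depends on the compound and source. Her spikes would give valid quantification limits without revealing that lower ones were available. If instrument noise sets those limits, a threefold gain would mean carrying roughly a third as much water per spring.

I would keep the plan with one addition before fixing the volume: compare formic acid with roughly 0.5 mM ammonium fluoride in its place, using spiked spring-water extract and allowing for shifted retention times. She should choose on signal-to-noise and peak shape for the weakest analyte, then establish limits as planned. I am confident the existing method is workable and less sure of the gain, but a day's comparison is justified when weight determines coverage.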